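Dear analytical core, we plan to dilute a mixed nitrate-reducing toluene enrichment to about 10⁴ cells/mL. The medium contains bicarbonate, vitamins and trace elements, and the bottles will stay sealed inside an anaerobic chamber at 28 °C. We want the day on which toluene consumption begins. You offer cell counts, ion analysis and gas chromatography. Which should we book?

Oxygen entry is the usual worry, but your chamber takes care of that. What concerns me is that two of those services report on a whole community while you want one activity. When several processes feed a signal, assigning it all to one inflates that one. In DNA-binding gels, for instance, extra free DNA gets attributed to release from a protein, although some may simply have escaped precipitation.

Here, organisms living on additives could raise both counts and nitrite, making your onset date too early.

Heavily diluted benzene enrichments can grow strongly and accumulate about 0.5 mM nitrite with their benzene intact, probably by consuming vitamins first. Nitrite then rises more slowly as benzene is used. For toluene this is only a suspicion, so book gas chromatography, with nitrate and nitrite measured in the same replicate bottles. Include uninoculated, toluene-free and vitamin-free controls. Similar early nitrite without toluene would point to other donors. Date the onset from toluene loss beyond that in the uninoculated bottles.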